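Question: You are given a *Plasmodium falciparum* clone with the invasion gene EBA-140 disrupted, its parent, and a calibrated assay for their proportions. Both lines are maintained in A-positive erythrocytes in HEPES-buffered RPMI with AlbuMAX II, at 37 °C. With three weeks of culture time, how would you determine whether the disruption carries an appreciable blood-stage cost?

Model answer: The question is broad, but the lines come with one maintenance recipe that could easily become the only test environment. A mutant's disadvantage can shrink or grow with its surroundings, so an inherited routine may decide the answer unnoticed.

The influential ingredient here is the supplement. Available evidence, though slight, puts this knockout's cost near the detection limit in AlbuMAX and about ninefold higher in human serum, by an unknown mechanism. Using maintenance medium alone could wrongly suggest neutrality.

I would therefore run concurrent competitions in 0.5% AlbuMAX II and 10% non-immune serum compatible with group A cells, ideally adding a 50:50 blend. After adapting each line separately to each medium for two cycles, I would mix rings 1:1 in replicate wells and sample at mixing and through seven cycles. Each medium gets its own reported cost, the negative slope of the knockout's log odds per cycle.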